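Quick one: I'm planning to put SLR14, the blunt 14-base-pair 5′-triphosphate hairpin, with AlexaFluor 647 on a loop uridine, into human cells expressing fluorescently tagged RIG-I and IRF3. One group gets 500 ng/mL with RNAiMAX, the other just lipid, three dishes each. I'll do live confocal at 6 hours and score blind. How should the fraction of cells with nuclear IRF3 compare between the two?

Let's follow the RNA from the tube to the nuclear count. The labelled hairpin weighs roughly 12 kDa, so 500 ng/mL gives us about 40 nM. Some stays in the medium, some enters cells in lipid complexes, and most of that remains in endosomes or is degraded. Only a small share reaches the cytosol, so bright AlexaFluor puncta needn't represent RNA available to RIG-I. Could these losses erase the response? Delivery would have to fail almost completely, because SLR14 is a potent ligand and this is an ordinary working dose for RNAiMAX. Uneven escape is more likely to leave some cells unresponsive than to silence the dish.

The escaped hairpin now meets RIG-I, and we should ask whether a bulky dye on such a small RNA gets in the way. RIG-I caps the blunt triphosphate end and grips roughly the first ten base pairs. Our dye sits on the loop at the opposite end of a fourteen-base-pair stem, outside that footprint. It would have to block most productive binding to change the comparison, and its position makes that unlikely.

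From there we follow the signal through MAVS and TBK1 to IRF3, which is phosphorylated, dimerises and accumulates in the nucleus. Could it have left again before we look? Individual cells can switch off, but endosomal escape is staggered over hours, so plenty should be active at 6 hours. The lipid-only cells have the same tagged proteins and carrier but no triphosphate ligand, giving us the baseline.

We should see a clearly higher fraction of cells with nuclear IRF3 after SLR14, while lipid-only cells keep it mostly cytoplasmic. The exact percentage will depend on delivery and the cell line, and some dye-positive cells will remain negative.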